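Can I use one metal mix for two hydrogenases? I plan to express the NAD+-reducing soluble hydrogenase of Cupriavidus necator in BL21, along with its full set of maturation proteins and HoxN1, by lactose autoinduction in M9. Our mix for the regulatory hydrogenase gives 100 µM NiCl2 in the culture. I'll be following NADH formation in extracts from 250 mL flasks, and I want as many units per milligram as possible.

A quick run with that mix would understate what your strain can make. Your enzyme needs added nickel, but under M9 autoinduction 1 µM covers the need. With HoxN1 present, 25–100 µM lowers activity substantially. Nickel building up to toxic levels in the cells is one possible reason, though that is unproven.

Your mix makes sense for the IPTG-induced regulatory enzyme, which gains activity up to 100 µM. Results differ between labs, and because enzyme, medium and induction all vary, no one can say why.

So check your own strain. Make the mix without nickel, then add NiCl2 separately at 0, 1, 25, 100 and 500 µM, with three flasks each. Record final optical density, lyse under argon with 50 mM succinate, and measure specific activity anaerobically, including 5 µM NADH to remove the lag.

Do keep HoxN1. It doubles or triples activity at 1 µM, which extra nickel won't do. If your curve peaks or flattens at 1 µM, make that the dose for this strain.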